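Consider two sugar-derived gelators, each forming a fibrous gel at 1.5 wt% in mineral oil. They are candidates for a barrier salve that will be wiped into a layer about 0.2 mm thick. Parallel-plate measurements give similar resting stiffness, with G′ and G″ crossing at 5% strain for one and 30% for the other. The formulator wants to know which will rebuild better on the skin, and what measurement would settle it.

The test follows from what the moduli measure.

At small strain, G′ reflects the connected fibre network. Observing that network requires leaving it undisturbed, so sweep both gels from 0.01% to 1000% at 1 Hz and select a probe strain linear for both, normally 0.01–0.1%.

Beyond the crossover, dissipation outweighs elastic storage. This requires only that enough connections give way, and says little about how much structure remains. Neither crossover therefore predicts healing.

Recovery probably depends on those remains: large surviving pieces rejoin readily, but shattered fibres must regrow. Hence nearly complete healing at 100% strain is compatible with hardly any at several hundred percent.

Strain is displacement divided by thickness, so moving the surface of this layer just 1.4 mm gives 700%. The test must reach that region. On fresh gel, establish a stable modulus G′₀, then alternate 3 minutes of breaking with 30 minutes of probing, rising from 100% to 700% in increments of 100%. Include lower amplitudes if the first already heals badly.

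Losses multiply. Keeping four fifths three times leaves about half, so the denominator must stay fixed:

Recovery (%) = 100 × recovered G′ / G′₀.

Each stage also inherits earlier damage. To isolate amplitude, use new samples at 100%, 700% and the strain giving roughly half recovery, with three or four cycles of 10 minutes breaking and 50 minutes resting. Since healing takes time, hold timings and probe strain constant, prolonging all rests if G′ has not levelled off.

Slip, edge fracture and ejection also lower apparent G′, so inspect the rim and verify weak recovery with rough plates.

Finally, state both recoveries with their strains and durations, favouring the salve that withstands severe shear. The mechanism is unproven and 700% rests on sparse evidence, so let each gel's recovery curve show where it fails.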